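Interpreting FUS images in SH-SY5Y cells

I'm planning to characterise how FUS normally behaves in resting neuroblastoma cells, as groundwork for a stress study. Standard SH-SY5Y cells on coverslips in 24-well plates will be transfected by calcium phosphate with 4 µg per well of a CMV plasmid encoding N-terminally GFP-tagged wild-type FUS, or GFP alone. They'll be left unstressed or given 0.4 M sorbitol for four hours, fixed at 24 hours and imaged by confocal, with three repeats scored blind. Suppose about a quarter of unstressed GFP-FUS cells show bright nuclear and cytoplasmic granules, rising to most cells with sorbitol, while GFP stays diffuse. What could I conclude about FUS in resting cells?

The first quantity to consider is dose. A 24-well transfection typically uses roughly 0.5 to 1 µg of DNA, so 4 µg is about four to eight times the usual amount. That is roughly 600 billion plasmids over 100,000 cells. Only a tiny, uneven fraction reaches nuclei, but CMV expression could plausibly give the brightest cells several to ten times their normal FUS within 24 hours.

There is little room for that excess. Endogenous nuclear FUS is already at roughly micromolar levels, comparable to those at which purified FUS condenses, and RNA binding helps keep it soluble. Extra protein can outrun that buffering and burden transportin-mediated import. FUS normally limits its own production through its pre-mRNA, a control that a cDNA escapes. Even a severalfold rise could therefore produce granules, and a quarter of cells fits the high-expressing tail.

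Heavy calcium phosphate precipitate can also stress cells, so omitting sorbitol does not guarantee rest. Diffuse GFP excludes neither problem, since GFP does not readily condense or enter stress granules. The sorbitol response shows only that the fusion responds to osmotic stress.

These images therefore cannot show that FUS normally forms such granules in resting cells. They most likely reflect overexpression, and endogenous FUS should be predominantly nuclear and diffuse or finely punctate, with few cytoplasmic granules. Establish the baseline by immunostaining untransfected and mock-transfected cells, with and without sorbitol, alongside G3BP1. If a tag is needed, use a knock-in or near-endogenous inducible expression, and check granule frequency against total FUS per cell.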